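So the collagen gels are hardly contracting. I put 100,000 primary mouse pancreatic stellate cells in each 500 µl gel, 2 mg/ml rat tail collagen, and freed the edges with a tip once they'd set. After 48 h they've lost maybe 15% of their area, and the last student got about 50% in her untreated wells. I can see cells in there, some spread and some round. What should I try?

My best bet is that your cells are less activated than hers, though the round ones could also have been damaged during casting. Run a calcein/propidium iodide stain on a current gel first. Live round cells point to activation or serum, and dead ones to casting.

- Freshly isolated stellate cells pull weakly. Match her passage number, or use cells grown on plastic for at least 7 to 10 days, around passage 2 to 3. Avoid old cultures that have stopped dividing.
- Poor neutralisation kills cells. Mix the collagen, 10x medium and NaOH on ice, check for pH 7.2 to 7.4, then add the cells last, washed free of trypsin. Set for 30 to 60 minutes at 37 °C.
- Low serum gives little contraction, and her untreated wells may have contained 10% FBS. Check her notes, including the serum and collagen lots.
- Gels can stay stuck underneath after you free the edges. Add medium and nudge each until it floats.

Next time, compare your usual medium, 10% FBS, and 10% FBS with 5 ng/ml TGF-β1, photographing at 0, 24, 48 and 72 hours. Rescue by serum implicates the medium, while rescue only by TGF-β1 suggests underactivated cells. Include her frozen cells if any remain.

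If healthy, spread cells still contract poorly, drop to 1 to 1.2 mg/ml collagen and use 200,000 cells per gel.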